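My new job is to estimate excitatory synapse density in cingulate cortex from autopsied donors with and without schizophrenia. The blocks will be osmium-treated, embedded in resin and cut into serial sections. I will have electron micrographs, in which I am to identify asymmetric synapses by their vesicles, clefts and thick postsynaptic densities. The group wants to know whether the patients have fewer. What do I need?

Autopsy tissue and osmium both make me think of antibodies, since each can ruin PSD-95 labeling with K28/43 in resin sections. If I were counting stained puncta, I would want an independent antibody and known-good tissue alongside before believing a deficit.

But I will recognize these synapses by structure alone. Nothing in my count depends on antibody binding, so screening clones would add nothing. I will sample systematically, count blind to diagnosis with the usual disector rules, and compare densities across donors as planned.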